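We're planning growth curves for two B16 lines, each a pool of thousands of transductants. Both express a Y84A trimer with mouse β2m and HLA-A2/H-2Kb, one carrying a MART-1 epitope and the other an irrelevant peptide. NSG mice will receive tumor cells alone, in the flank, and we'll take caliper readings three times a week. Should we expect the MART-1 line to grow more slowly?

Clonal quirks are the common worry when comparing engineered lines, but your large pools should average those out.

What catches my eye is a stock design transplanted into a two-species molecule, which can cost it its function. With mouse β2m and Y84A, an A2/Kb trimer can go unnoticed even by proven T cells, for reasons not yet understood. In a treatment experiment, matching growth curves could then be misread as failure of the TCR.

For that to affect a result, though, there must be T cells to do the recognizing. NSG mice have none, and you are transferring none. Your trimer may well be unrecognizable, but a perfectly recognizable one would face no T-cell attack in these animals either.

Expect the two lines to grow at about the same rate. Use them as designed, implant equal numbers of viable cells, and compare the curves in the ordinary way.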